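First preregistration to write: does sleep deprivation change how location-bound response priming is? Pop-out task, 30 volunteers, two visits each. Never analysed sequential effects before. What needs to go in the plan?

Build the plan around one primary test: the interaction of sleep condition, response repetition and location repetition, relative to the previous trial. For each visit, calculate the response repetition benefit when the target stays minus the benefit when it moves, then compare visits.

1. Specify the manipulation, including hours awake, compliance checks, counterbalanced order, matching test times, caffeine rules and about a week between visits. Use a psychomotor vigilance test as the manipulation check.

2. Fix trial numbers, aiming for at least 60 usable trials in the rarest cell. With four positions and two responses, 640 trials gives about 80 before losses.

3. Randomise response and location independently, and either fix target colour or model its repetition.

4. Exclude each block's first trial, errors, trials following errors or omissions, and RTs outside, say, 200 to 2,500 ms. Code trial history before deleting anything, and set participant exclusion and replacement rules.

5. Handle general slowing by naming log RT as primary, with raw RT and errors as supporting analyses.

6. Register older trials and distance gradients as secondary. Priming that looks location-bound one trial back may reach other locations from further back. In one regression, estimate the different-location benefit at lag one and averaged over lags two to eight, then compare visits. Test a distance-graded model against no transfer and complete transfer.

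7. Justify the sample. Thirty completers gives 80% power for a paired effect of about 0.53 standard deviations, so subtle changes could be missed. State your smallest effect of interest for an equivalence test.

Run the whole script on pilot data before registering, and allow for heavier trial losses after the sleepless night.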